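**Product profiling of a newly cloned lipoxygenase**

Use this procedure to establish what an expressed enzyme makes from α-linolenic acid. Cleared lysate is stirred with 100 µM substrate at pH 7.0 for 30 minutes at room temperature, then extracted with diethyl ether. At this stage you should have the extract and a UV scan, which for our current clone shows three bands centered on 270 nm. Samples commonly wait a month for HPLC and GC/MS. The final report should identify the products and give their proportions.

The customary next step is to freeze the extract in methanol, assuming that any epoxide has already hydrolyzed as leukotriene A4 would. That assumption is unsafe. Some 15,16-epoxytriene apparently comes through these conditions intact, and methanol slowly traps it as equal amounts of two 9-methoxy-16-hydroxy acids that the enzyme never produced.

1. Treat the extract as containing epoxide. Keep acid exposure minimal, dry it and evaporate it unheated, because acid, water and warmth encourage ring opening.

2. Analyze a portion promptly if you can. Put whatever must wait in about 1 mL of dry acetonitrile, under argon at −80°C, using amber glass and a PTFE-lined cap. This is the most important step, since it removes the reacting solvent.

3. Reserve one aliquot in methanol to show what storage creates.

4. Reduce and esterify with only brief methanol contact. Avoid acidic aqueous HPLC eluents, which may also consume epoxide.

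5. Resolve the esters on silica, first with 0.7% isopropanol in hexane at 210 nm and then with 5% at 270 nm. Collect, in order, the 13-hydroxide, any epoxy alcohol, any methoxy pair, the 15,16-diol and the two 9,16-diols.

6. Run GC/MS on trimethylsilyl derivatives with and without hydrogenation, since UV cannot tell adducts from diols. Their calculated masses are 324 and 310 as free acids, or 410 and 468 as silylated methyl esters. The predicted C9 fragment after hydrogenation is m/z 201 for adducts and 259 for 9,16-diols.

7. Compare the solvents. A 1:1 pair that increases in methanol but is absent from acetonitrile indicates surviving epoxide. Report it as an artifact and sum it with that aliquot's hydrolysis diols, or you will underestimate epoxide formation. Remember that 9,16-diols can also come from double dioxygenation.

8. Compare stored and fresh profiles, because aprotic storage is a reasoned but untested precaution. Survival has been inferred for just one enzyme system, and its extent is unknown.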